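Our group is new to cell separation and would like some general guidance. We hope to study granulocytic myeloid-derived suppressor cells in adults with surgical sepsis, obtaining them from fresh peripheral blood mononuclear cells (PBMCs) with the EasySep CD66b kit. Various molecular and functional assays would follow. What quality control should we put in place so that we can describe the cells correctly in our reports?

Build your quality control around CD14 together with CD66b. From the fresh PBMCs of adults with surgical sepsis, that kit delivers two populations. One is granulocytic, with bright CD66b and no CD14, and the other is monocytic, with dim CD66b and clear CD14. A simple percent-positive figure adds them together.

How the total typically divides is still an open question, so examine several products per study group. Block Fc receptors, add a viability dye and both antibodies, and define CD66b background with a control missing that antibody. Keep monocytes in your live singlet gate and tally the CD14⁺ CD66b-dim cells, even those below the cutoff.

Then decide assay by assay. Asking whether the whole fraction suppresses T cells requires no further separation. Where monocytic cells could contribute appreciably to a signal, write "CD66b⁺ cells from PBMCs," state both percentages, and credit the mixture. Where the claim must concern granulocytes, start by trying a CD66b-high CD14⁻ sort or prior CD14 depletion, and verify composition, recovery and activation before using the cells.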